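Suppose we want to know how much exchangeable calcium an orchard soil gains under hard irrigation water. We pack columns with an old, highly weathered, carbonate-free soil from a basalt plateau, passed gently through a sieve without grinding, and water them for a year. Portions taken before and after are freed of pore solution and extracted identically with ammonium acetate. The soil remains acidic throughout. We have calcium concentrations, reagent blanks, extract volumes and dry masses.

An extraction yield is the sum of the pool we want and anything the reagent dissolves from primary minerals. Write this as Y = E + P, where E is exchangeable calcium and P is the primary contribution. Taking the difference between dates gives:

Y(final) − Y(initial) = change in E − [P(initial) − P(final)].

In freshly crushed rock, the bracketed term can be large, probably because fines and broken surfaces dissolve readily until leaching removes them. It can exceed the gain in E, leaving only operational pools and comparisons with equally leached controls to report.

This soil, however, is highly weathered and was never ground. Its extractable calcium comes overwhelmingly from exchange sites, so P is negligible on both dates. The bracket drops out, and ordinary subtraction gives the change in E.

For each date, calculate Y in moles as (extract molarity − blank molarity) × extract volume in litres × column dry mass / subsample dry mass. Subtract initial from final, and report the mean and its uncertainty as the change in exchangeable calcium.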